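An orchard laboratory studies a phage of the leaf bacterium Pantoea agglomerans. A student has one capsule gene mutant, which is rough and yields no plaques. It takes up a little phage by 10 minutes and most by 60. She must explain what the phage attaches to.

**Has she demonstrated capsule-independent attachment?**
No. Rough, resistant cells can still carry large polysaccharide, which may capture phage gradually.

**What should she do next?**
She should repeat both time points alongside another capsule mutant at matched density, and compare extracts from equal cell numbers by SDS-PAGE with alcian blue.

**How should she read the outcome?**
If only the mutant keeping large polymer binds, leftover polysaccharide is the leading candidate. Binding without polymer suggests another receptor. Support comes from Klebsiella and is inconsistent, so she needs this check in Pantoea.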